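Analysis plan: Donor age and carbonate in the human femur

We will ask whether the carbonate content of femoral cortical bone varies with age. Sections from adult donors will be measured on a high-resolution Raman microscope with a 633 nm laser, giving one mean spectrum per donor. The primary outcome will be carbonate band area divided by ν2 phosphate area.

The phosphate area will exclude the shoulder at 380–410 cm⁻¹. This feature comes from organic matrix, so whole-band integration enlarges the denominator and understates carbonate-to-phosphate ratios. Baseline anchors will also lie outside that interval, to avoid subtracting true phosphate. We will model each mean spectrum over 375–500 cm⁻¹ using five Gaussians, four for phosphate and one near 392 cm⁻¹ for the shoulder. Further organic signal underlies the band, and this model may not separate it. For every donor, the denominator will be the sum of the four phosphate components alone.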